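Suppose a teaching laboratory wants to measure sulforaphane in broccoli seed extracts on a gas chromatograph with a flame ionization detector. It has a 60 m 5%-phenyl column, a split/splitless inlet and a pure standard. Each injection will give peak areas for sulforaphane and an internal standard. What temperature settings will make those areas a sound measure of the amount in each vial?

A peak counts only the molecules that survive the column, and oven heat converts sulforaphane to 3-butenyl isothiocyanate (3-BITC) along the way. In a simple first-order model, the surviving fraction is exp(−∫k dt), where the breakdown rate constant k rises with temperature.

Each converted molecule travels partway as sulforaphane and finishes as the faster 3-BITC. Conversion happens at many positions, so the product arrives as a broad hump just before a diminished peak. Neither a cool inlet nor a different detector changes that integral.

The term to reduce is therefore k inside the column. Breakdown is extensive with elution near 230 °C and persists at 170 °C, while at 150 °C the hump disappears despite the longer journey. This is known from standards on one GC-MS instrument, so expect it with flame ionization too. Your loss may differ, as column condition might contribute.

Ramp from 70 °C at 10 °C/min to 150 °C and hold for 60 minutes, or longer if elution is incomplete. Inject at 225 °C with a 20:1 split to keep inlet breakdown small.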